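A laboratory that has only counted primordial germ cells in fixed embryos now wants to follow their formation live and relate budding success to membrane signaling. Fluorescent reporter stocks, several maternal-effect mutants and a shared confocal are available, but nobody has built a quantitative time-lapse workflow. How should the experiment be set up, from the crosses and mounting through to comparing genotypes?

I'd film the posterior pole in two colors and follow individual buds, piloting on wild type first.

1. Cross a lipid reporter, such as tGPH for PIP3, and a red histone marker into each mutant. The mother's genotype matters, so compare mutant, sibling and true wild-type mothers with equal reporter copies (gcl heterozygotes can have elevated PIP3).
2. Assuming Drosophila, collect for 30 minutes at 25°C, age 30 minutes and dechorionate for two minutes in 50% bleach.
3. Mount on heptane glue under halocarbon oil, allowing gas exchange. Lateral mounting is easiest, but stand embryos on their posterior poles to measure more buds.
4. Start with a 63x objective, 20 µm stacks, 1 µm steps and 30 second intervals. Record from before budding, around 80 minutes after laying, for an hour at fixed settings.
5. Measure each bud's background-subtracted membrane-to-cytoplasm ratio, and score blind whether it pinches off or regresses. Overviews can mislead, because strongly expressed PIP3 reporter can stay polar without Torso signaling, possibly by binding other lipids. Analyze a membrane marker likewise to check geometry.
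6. Align movies to cycle 10 metaphase and plot the preceding five minutes too. Test Torso loss at metaphase, since the decrease may not show earlier, and pilot the timing for other mutants.
7. Aim for 10 to 15 embryos per genotype over at least three days, with controls every session. Compare embryo averages, and test whether early signal predicts bud success using logistic regression with embryo as a random effect.

Before scaling up, check that imaged embryos match your fixed germ cell counts, since both light and lipid reporters can perturb budding.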